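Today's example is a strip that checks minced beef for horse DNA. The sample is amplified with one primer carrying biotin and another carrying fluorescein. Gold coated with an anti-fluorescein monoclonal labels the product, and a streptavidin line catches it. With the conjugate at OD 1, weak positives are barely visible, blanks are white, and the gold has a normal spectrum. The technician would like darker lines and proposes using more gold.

Should she? Yes, that is a sensible next move. Before agreeing, though, ask yourselves whether the detector can use up the sites that the line needs.

It can when one monoclonal does both jobs, or when two antibodies recognize overlapping epitopes. The gold reaches the target first and may cover it so thoroughly that it slips past the line. Labs have had mixed experience with this, so on such a strip you would check for yourselves, varying antibody per particle and gold per strip in both directions.

Now look at what catches her product. Streptavidin binds biotin at one end of the DNA, while the antibody binds fluorescein at the other. However much antibody she adds, it will not occupy the biotin.

So she proceeds in the ordinary way. She holds the volume constant, tries OD 1, 2, 4 and 6, and runs a weak positive, a beef-only sample and a no-template control in duplicate. She keeps the level that gives the darkest line while both negatives stay white.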